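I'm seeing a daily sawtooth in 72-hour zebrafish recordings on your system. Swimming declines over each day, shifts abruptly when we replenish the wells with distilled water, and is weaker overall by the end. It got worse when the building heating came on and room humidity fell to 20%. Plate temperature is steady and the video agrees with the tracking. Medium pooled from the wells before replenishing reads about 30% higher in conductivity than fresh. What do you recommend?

Evaporation is almost certainly the cause. That conductivity rise implies you're losing nearly a quarter of the volume between top-ups, so depth and salinity drift, then abruptly reset.

- Seal the plate with optical qPCR film and stop replenishing. Despite the apparent oxygen risk, larvae tolerate this in 650 µL wells from 4 to 7 dpf (otherwise, pilot it). Fill to the rim, dry the rims, press around every well, and recheck tracking thresholds. Load spares and exclude wells with leaks or bubbles, which disrupt tracking.
- If you need the wells open, humidify the chamber with water trays or wet sponges, aiming for 70% or more without fogging the optics.
- Failing that, use larger, deeper wells or smaller, more frequent additions of temperature-matched distilled water.

To confirm, weigh the plate before and after, aiming for under 5% loss daily. The sawtooth should shrink accordingly. The overall decline is less certainly due to salinity. If it remains, suspect waste buildup or, beyond about 7 dpf, depleted yolk, and try exchanging half the medium daily in open plates or starting a day earlier.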